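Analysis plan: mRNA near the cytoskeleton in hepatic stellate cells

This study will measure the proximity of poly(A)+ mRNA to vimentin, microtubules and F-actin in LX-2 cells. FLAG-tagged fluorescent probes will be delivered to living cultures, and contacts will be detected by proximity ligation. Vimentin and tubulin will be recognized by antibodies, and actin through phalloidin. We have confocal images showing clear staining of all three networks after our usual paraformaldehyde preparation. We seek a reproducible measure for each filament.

Hybridization will be complete before the cells are fixed, so each fixative can be matched to its protein. Using paraformaldehyde throughout could undercount vimentin contacts, whether it is made in PBS or BRB80. Our existing images cannot exclude this, because similar staining can accompany different ligation yields.

Preparation. Cells will recover in growth medium for 15 minutes after delivery. Vimentin and microtubule samples will receive methanol for 10 minutes and acetone for 2 minutes, both undiluted at −20 °C, and three PBS washes. Because methanol disrupts phalloidin binding, actin samples will receive 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes. Antibody titrations will begin at one half to one twentieth of immunofluorescence concentrations.

Outcomes. The primary outcome will be puncta divided by RNA probe volume in whole-cell stacks. The secondary outcome will be the percentage of probe volume overlapping ligation signal.

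Fixative selection. The evidence favoring methanol is narrow for vimentin and only qualitative for microtubules. Before collecting the main data, we will therefore run both preparations side by side for these targets, with about 30 cells each and an independent repeat. We will adopt the one with the greatest specific ligation signal, provided that probe volume shows no RNA loss and the filaments remain intact.

Controls. Every preparation will include untagged probes, for which overlap should be about 0.2% or lower. Depolymerizing the relevant filament should leave almost no signal. For vimentin, we will apply 6 mM acrylamide for 4 hours.

Interpretation. Rough expectations for overlap are a few percent for tubulin, around a tenth for vimentin, and 20–70% for actin, although stellate cells may differ. Labeling is intentionally partial and fixation varies by target, so all values will be reported as relative measures.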